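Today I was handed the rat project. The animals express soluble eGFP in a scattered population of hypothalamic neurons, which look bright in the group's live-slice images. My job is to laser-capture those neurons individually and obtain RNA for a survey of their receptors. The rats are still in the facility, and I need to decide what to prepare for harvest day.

My instinct is to fix, since fresh-frozen eGFP is usually dim, but that would sacrifice scarce RNA. In mouse brain, sucrose alone keeps bright cells identifiable through ethanol and xylene while allowing RNA integrity numbers above 8. I will therefore perfuse buffered saline followed by 20% sucrose, scaling volumes for rats, and leave the brain overnight in cold 30% sucrose before freezing.

I cannot assume this transfers to rats. I will test fluorescence after complete drying and RNA integrity after capture, reserving fixation or rapid immunolabelling for a failed pilot.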